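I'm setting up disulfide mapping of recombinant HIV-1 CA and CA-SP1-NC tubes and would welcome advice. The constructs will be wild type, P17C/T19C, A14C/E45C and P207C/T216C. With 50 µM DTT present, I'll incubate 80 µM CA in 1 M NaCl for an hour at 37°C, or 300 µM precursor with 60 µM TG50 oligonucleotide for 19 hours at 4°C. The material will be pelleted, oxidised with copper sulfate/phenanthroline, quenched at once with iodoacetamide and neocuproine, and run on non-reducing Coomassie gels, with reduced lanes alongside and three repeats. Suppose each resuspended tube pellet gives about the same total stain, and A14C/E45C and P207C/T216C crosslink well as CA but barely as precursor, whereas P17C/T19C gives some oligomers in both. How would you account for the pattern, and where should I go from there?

Let's start with what each pair reports. A14C/E45C links neighbouring N-terminal domains within the mature hexamer, while P207C/T216C links C-terminal domains at the mature three-fold interface between hexamers. Both work in our CA tubes, so these cysteines can react when properly placed.

Could the substitutions simply stop the precursor assembling? To lose nearly all crosslinking that way, we would need most of the loaded protein to be unassembled. But we are loading pelleted tubes, and every pellet gives similar stain, so free protein cannot explain it. Amorphous protein and oligonucleotide aggregates can also pellet, which makes a quick negative-stain image worthwhile, but both mutants would have to switch almost entirely to aggregate while assembling properly as CA. That is unlikely.

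Could oxidation be failing in the precursor, perhaps because NC thiols or DNA take up copper? We would need almost complete suppression, yet P17C/T19C still forms oligomers. Provided those exceed the wild-type background from native cysteines, we know the chemistry works there. Pelleting also removes most of the already small amount of DTT.

So we can read this as a difference in packing. The precursor assembles, but lacks the mature 14/45 and 207/216 geometry, while residues around 17 and 19 can approach their neighbours in both states. That fits the mature contacts forming after cleavage. Because a shift of a few ångströms can prevent a disulfide, we cannot say how large the rearrangement is, or that these tubes match the immature viral lattice.

Next, we should treat the assembled precursor with HIV-1 protease, oxidise samples over a time course, and ask whether the two missing crosslinks appear as CA is released. Mock-digested and inhibitor-treated samples would tie any gain to cleavage, and pelleting and electron microscopy alongside would show whether tubes persist during the change.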